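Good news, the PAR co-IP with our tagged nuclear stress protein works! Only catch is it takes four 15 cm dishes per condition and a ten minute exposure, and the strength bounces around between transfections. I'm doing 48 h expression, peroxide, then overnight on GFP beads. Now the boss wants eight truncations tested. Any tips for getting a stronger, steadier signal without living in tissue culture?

My best bet is that you're losing PAR during harvest and the overnight incubation, because PARG degrades it within minutes. If you aren't already, put 1 µM PDD00017273 and 10 µM olaparib in the lysis buffer to block both degradation and new synthesis. Cut binding to one hour at 4°C, which is plenty for GFP nanobody beads. Pretreating cells with the PARG inhibitor for 30 to 60 minutes should boost signal further, though it changes PAR kinetics.

Next, standardize the damage. Try freshly diluted 1 mM peroxide for ten minutes in pyruvate-free medium, at matched confluence, staggering dishes so the timing is identical. Your protein may also be staying in the chromatin pellet, so blot that once for GFP. If it's there, extract with 300 mM NaCl and brief sonication, then dilute to 150 mM.

Before starting the truncations, compare old and new conditions on one dish each, alongside GFP alone, and blot inputs for PAR. Excess CHD6 suppresses peroxide-induced PAR even with PARG inhibited, and your protein might too. If PAR is much lower than with GFP alone, supply it yourself: capture your constructs from untreated extracts on biotin-PAR streptavidin beads and blot for GFP, with biotin-only beads and a known binder as controls. Otherwise, variable inputs point to treatment or harvest, while variable GFP points to transfection. For the latter, try harvesting at 24 hours or making inducible stable pools.

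For the panel, include full-length and GFP alone in every run, and check that each truncation still reaches the nucleus. If you stay with co-IP, normalize PAR to recovered GFP, confirm similar input PAR across constructs, and freeze treated pellets so you can do all the IPs together.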